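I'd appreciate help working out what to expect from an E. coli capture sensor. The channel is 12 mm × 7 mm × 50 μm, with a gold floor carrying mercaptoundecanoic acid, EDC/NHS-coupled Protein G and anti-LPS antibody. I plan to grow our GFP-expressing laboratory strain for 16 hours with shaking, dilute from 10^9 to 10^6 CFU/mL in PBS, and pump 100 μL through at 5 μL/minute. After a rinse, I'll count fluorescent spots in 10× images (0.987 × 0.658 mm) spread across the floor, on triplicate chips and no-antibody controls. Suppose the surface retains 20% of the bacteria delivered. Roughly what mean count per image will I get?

Your 100 μL at 10^6 CFU/mL delivers 100,000 bacteria, so 20% retention leaves 20,000 on an 84 mm² floor, or about 238 per mm². Each image covers 0.649 mm² and should contain about 155 cells. The question is whether each gives one visible spot.

Cells lying close together could merge at 10×. At this density, though, each has roughly a 65 μm square to itself, and fewer than 1% would have a neighbour within 3 μm by chance. True clumping would have to be extensive to matter, since halving the count requires an average of two CFU per spot. Ordinary shaken laboratory E. coli at 16 hours are mostly short, single cells, and dilution in PBS does little to aggregate them. The antibody could agglutinate them if it were free, but it is held on the floor. Also, an existing pair or clump gives one colony as well as one spot, so your CFU figure already largely allows for it.

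The gold could also quench fluorescence, but strong quenching extends only tens of nanometres, while GFP fills a cell about a micrometre thick. Nor should the PBS dim the cells, because mature GFP is stable at that pH and needs no nutrients to stay fluorescent through a 20-minute run and rinse.

With your assumed 20% retention, expect a mean of about 155 spots per image. Fields near the inlet may read higher than those near the outlet, but sampling across the floor as you plan will average that out.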